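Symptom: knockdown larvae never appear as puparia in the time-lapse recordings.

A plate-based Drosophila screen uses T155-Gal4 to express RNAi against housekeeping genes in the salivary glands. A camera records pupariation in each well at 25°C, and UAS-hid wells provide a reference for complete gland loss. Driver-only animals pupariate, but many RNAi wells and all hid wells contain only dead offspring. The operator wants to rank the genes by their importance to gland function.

Likely cause: The driver probably acts in vital tissues too. Glandless larvae can pupariate on soft food, yet T155, AB1, C147 and 34B all leave no survivors with hid. Off-target killing is an inference, but these RNAi deaths cannot safely be assigned to the glands.

Remedy: Postpone the ranking and repeat the screen with GawB-derived hsp70-Gal4, giving no heat shock. This construct is constitutively active in the glands throughout larval life.

1. Verify with UAS-nuclear-GFP that fluorescence is confined to the glands in each instar inside the imager.
2. Hold the wells at 25°C, measuring with the lamps on. Never let them reach 30°C, since heat can induce Gal4 everywhere.
3. Load fresh yeast paste, about one part dry yeast to one part water, and prevent it from drying.
4. Run hid with the reporter first. Require puparia and undetectable larval glands, with obvious glands in reporter-only wells.
5. Retest the RNAi lines once that control passes.

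Passing does not rule out expression in tissues the larva can live without.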